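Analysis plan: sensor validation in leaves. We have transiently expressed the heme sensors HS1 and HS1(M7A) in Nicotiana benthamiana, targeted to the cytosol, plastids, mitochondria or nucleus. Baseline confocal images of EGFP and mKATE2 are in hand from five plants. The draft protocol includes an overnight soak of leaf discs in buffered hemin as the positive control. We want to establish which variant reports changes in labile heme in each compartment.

Validation will rest on manipulating the leaf's own heme synthesis. Hemin without surfactant can leave even the cytosolic ratio unchanged, probably through poor uptake, so the draft control could make us discard working sensors.

To raise heme, discs will receive 0, 0.5, 1 or 2 mM 5-aminolevulinic acid (ALA) in 20 mM Tris, pH 7.4, for 24 hours in darkness. To lower it, separate discs will receive 0, 125, 250 or 500 µM gabaculine for 24 hours. Leaf ages will be matched.

For each region, we will divide summed EGFP by summed mKATE2 and normalize to the mock for that sensor and compartment. A sensor passes if ALA lowers its ratio, gabaculine raises it, and its baseline is independent of expression level. We will adopt the variant with the clearer dose response in the cytosol, plastids and mitochondria. Nuclei barely respond and will not count toward validation.

Because experience differs between laboratories, we will check hemin beside ALA. A response to ALA alone will be read as a probable delivery problem.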